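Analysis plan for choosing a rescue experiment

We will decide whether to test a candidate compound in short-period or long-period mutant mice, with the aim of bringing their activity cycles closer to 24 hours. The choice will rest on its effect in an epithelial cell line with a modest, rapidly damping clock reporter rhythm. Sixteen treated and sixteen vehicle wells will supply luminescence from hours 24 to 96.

Each trace sums light from many cells, leaving a small oscillation on a drifting, noisy baseline. Three cycles provide only about two intervals per marker. In weak MCF7 Bmal1:luc rhythms under nobiletin, different markers give opposite period changes. We will check for this here, since a wrong sign would select the wrong mice.

We will report FFT rhythmicity pass rates (p < 0.05) after exponential de-trending. Separately, raw traces will undergo 24-hour moving-average subtraction and 3-hour smoothing. Periods will come from a damped cosine and from mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Each treatment difference will receive 10,000 label permutations with Bonferroni correction. Significant opposition will prompt reanalysis of rhythmic wells, with any resulting agreement considered tentative.

Is this certain to find the true direction? No. It can expose a conflict, but it has not been shown to estimate period more accurately than cosine fitting alone.

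We will select a mutant only if both groups are reliably rhythmic and several estimators significantly agree, with none significantly opposed. Lengthening will select short-period mice, and shortening long-period mice. Otherwise, we will postpone the animal work and test another reporter.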